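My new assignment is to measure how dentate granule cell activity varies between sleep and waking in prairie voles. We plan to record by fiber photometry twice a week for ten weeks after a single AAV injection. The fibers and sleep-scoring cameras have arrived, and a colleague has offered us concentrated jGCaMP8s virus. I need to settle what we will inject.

I will decline the offer and start with GCaMP6f. Heavy expression of slow indicators in granule cells can give mice generalized seizures, typically at weeks six to eight and perhaps sooner with fibers. Missing small signals costs me less than studying sleep in epileptic animals. I will test dilutions in implanted voles for all ten weeks and keep the lowest usable dose. The evidence is limited even in mice, so I will check our voles with 24–48 hours of EEG, EMG and video weekly, alongside GFP controls.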